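Dear student,

Dividing by osmolality, the total concentration of dissolved particles, is supposed to remove the effect of drinking from urine measurements. But background signals don't dilute with the urine, so in watery samples the correction manufactures increases that more volunteers would only confirm.

Dividing a displayed protein fragment by its cell-surface carrier can instead hide an increase. When the source protein is rapidly degraded, the carrier can rise too, probably because more fragments are available to load it.

Both corrections assume a relationship that needs checking.

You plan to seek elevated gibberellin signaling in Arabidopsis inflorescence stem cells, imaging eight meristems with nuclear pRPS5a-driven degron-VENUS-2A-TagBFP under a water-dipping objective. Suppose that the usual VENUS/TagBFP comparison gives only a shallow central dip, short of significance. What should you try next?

Your result is also a quotient, and extra samples can't cure a mismatch between its parts. TagBFP is your osmolality or carrier, though the mechanism here is unknown. The ratio in this design drops centrally even without a degron, so adding plants could make a dip significant and still overstate signaling.

Next, obtain a matched nondegradable line. Choose a degron-free version, since one with a hormone-insensitive degron may be silenced, and check its meristem expression. Image both lines identically in one cell layer, align their centers, and map the control. Only then add plants to both groups, testing whether the sensor's center/periphery ratio lies convincingly below the control's.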